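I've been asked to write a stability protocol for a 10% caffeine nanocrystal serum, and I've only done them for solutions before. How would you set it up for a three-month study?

Keep your solution protocol and add tests for particle size, crystal form and settling. Crystal growth is the main risk, because caffeine dissolves to about 2% in water at room temperature and much more when warm, then recrystallises on cooling.

Store it in the final pack at 5 °C, 25 °C/60% RH and 40 °C/75% RH, with 30 °C/65% RH as a backup, since 40 °C may exaggerate growth. Pull at 0, 2, 4, 8 and 13 weeks, with three packs per pull plus spares, ideally from three batches. Add six cycles between 5 and 40 °C, holding 24 hours at each, and three freeze-thaw cycles.

At each pull, check appearance, redispersibility, pH, viscosity, weight loss, assay and impurities, particle size and polarised microscopy for needles. Examine redispersed, undiluted serum at 200× and 500×, photographing a fixed number of fields before the slide can dry. Measure dissolved caffeine too, and assay top and bottom samples for settling. At the start and end, run XRPD on the wet solids, since anhydrous caffeine can convert to the hydrate, along with microbial counts and preservative efficacy.

For sizing, dilute only in filtered, caffeine-saturated vehicle at the measurement temperature, because water will dissolve the crystals. Use laser diffraction for the coarse tail and DLS for the main population, and let every pull equilibrate for the same time.

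Set limits beforehand, such as assay at 90 to 110%, mean size within 20% of initial, and no grittiness or needles longer than 2 µm. Needles fail a batch even if DLS is steady, since it can miss sparse large crystals. Check before committing batches to storage, as finely milled ones may already contain them.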